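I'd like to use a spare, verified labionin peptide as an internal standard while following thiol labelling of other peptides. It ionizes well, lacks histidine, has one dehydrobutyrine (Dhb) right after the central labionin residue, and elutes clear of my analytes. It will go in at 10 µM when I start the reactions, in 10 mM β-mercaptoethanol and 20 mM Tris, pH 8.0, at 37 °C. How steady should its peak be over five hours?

A standard added at the start has to survive the chemistry, and yours relies on a group remaining unreactive inside a ring. Behaviour in a loose chain is a poor guide to that. A ring can impose some of the shape change that reaction requires, making even a hemmed-in site easier to attack.

Your standard's Dhb will sit in a thousandfold excess of thiol. As it reacts, the denominator of every ratio will shrink. Products will appear to accumulate too quickly, and starting materials will seem to linger or even increase.

Expect the peak to drop by roughly a third in one hour, and to less than about 30% of its starting size in five. Those are provisional figures from one scaffold. Labionin formation can strongly activate this Dhb, even though the same residue in a linear peptide shows no reaction under your conditions. The probable reason is local distortion that outweighs crowding by the quaternary carbon. A matching rise at +78.01 Da would therefore be no reason to think that your stock contains dehydroalanine.

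Choose a standard with no dehydro residues or cysteine. If you must use this one, acidify each sampled aliquot to stop thiol addition, and add the standard just before injection.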